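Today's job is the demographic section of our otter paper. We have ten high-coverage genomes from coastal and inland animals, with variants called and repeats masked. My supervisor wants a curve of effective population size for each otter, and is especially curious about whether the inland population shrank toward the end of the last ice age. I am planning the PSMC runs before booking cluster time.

Genomes from the same species can react in opposite ways when PSMC's first time interval is split: one loses a false recent peak while another gains one. A single setting could therefore repair some of my otters and spoil others.

So I will book thirty runs. Each otter gets `-p "4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, with everything else fixed. Without that first, unsplit run, I could not recognize a peak that splitting introduced.

For each animal I will overlay the results and take the pattern with the least extreme single-interval spike, measured against the higher adjacent interval. Clean ties go to the unsplit run, and rises across several intervals carry no penalty. If a lone spike survives everything, I will call that period unresolved.

I will bootstrap the chosen runs and list each otter's pattern. Before writing that inland and coastal animals differ, I need to see it under a common pattern too. Smoothness does not prove accuracy, so I want an SMC++ cross-check, and I will leave the last thousand or so generations uninterpreted.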